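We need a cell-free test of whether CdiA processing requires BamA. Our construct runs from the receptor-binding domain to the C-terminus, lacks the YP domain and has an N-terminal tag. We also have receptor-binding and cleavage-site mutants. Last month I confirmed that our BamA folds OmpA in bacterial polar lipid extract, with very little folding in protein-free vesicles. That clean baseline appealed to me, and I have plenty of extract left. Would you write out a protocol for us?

Your lipid was validated with OmpA folding, a job that CdiA does not seem to ask of BamA. CdiA appears to dock on the receptor and then insert itself without BamA's gating action. In polar extract, expect to lose the cleavage signal along with the background. Extract also lacks lipopolysaccharide, so it is less native than it sounds.

Use DMPC (14:0 PC). Saturated C10 and C12 PCs work less well, and you should expect nothing from saturated C16 or C18 PC, unsaturated PC, or short-chain PE or PG.

1. Combine 40 µl of sonicated aqueous DMPC (20 mg/ml) with 200 µl of 10 µM BamA in Tris-buffered saline, pH 8, with 0.03% dodecyl maltoside. Make a matching batch without BamA.
2. Leave on ice for five minutes, add 8 ml of detergent-free buffer, and chill for 30 minutes.
3. Spin at about 250,000 × g for two hours. Resuspend in 200 µl and sonicate briefly until translucent.
4. Mix about 2.5 µM reconstituted BamA with 1 µM CdiA freshly diluted from urea. Sample over four hours, holding 25 °C carefully because DMPC melts near 24 °C.
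5. Blot for the tag and calculate cleaved/(cleaved + uncleaved).

Your baseline will still be usable. Empty DMPC should give roughly a tenth cleaved, compared with over two-thirds when BamA is present. The binding mutant should approach that baseline, and the cleavage-site mutant should remain whole.

If cleavage is weak, pellet the vesicles and wash with carbonate to assess insertion separately. About four-fifths of the CdiA should be stably associated by 30 minutes, well before cleavage ends.

This guidance rests on one fragment. Other temperatures or blends could reorder the lipids, so test any change with and without BamA. The assay will not tell you how CdiA behaves in membranes containing lipopolysaccharide.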